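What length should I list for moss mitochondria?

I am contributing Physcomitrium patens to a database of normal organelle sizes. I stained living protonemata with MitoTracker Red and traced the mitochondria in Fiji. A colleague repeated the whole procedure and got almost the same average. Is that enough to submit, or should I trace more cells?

More tracing cannot reveal an error that both preparations share. MitoTracker Red can make Arabidopsis mitochondria look bigger and longer than encoded markers do, although the evidence is slim and may not extend to moss.

Submit lengths from an unstained line stably expressing mitochondrial GFP. To check your protocol, stain some cultures of that line and mock-stain others, then measure both identically using GFP. Average the culture medians and calculate percentage bias as 100 × (stained / mock − 1), with a confidence interval. Without a reporter, flag your entry as stained lengths that may exceed native ones.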